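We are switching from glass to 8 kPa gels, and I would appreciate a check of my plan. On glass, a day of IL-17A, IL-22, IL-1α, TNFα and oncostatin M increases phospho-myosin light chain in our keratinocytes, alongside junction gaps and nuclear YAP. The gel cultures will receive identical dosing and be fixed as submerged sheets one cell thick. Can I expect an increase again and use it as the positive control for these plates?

The usual approach is to carry the earlier direction forward, which can fail when the destination is stratified epidermis, where these cytokines can lower myosin phosphorylation despite similar junction gaps and nuclear YAP. Your cultures remain one cell thick, however, and monolayers keep the increase across roughly 0.5–50 kPa.

Go ahead with your positive control. Fix treated and vehicle gels together at 24 hours, image them with identical settings, and subtract background. Divide treated by vehicle mean intensity for each independent culture, expecting a ratio above one.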